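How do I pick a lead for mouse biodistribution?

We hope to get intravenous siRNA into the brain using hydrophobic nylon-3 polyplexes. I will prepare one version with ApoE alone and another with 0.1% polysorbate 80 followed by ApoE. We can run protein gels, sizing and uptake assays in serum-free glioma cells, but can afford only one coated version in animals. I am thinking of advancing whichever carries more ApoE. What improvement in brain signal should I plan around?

Don't plan around any improvement, and don't select by ApoE load. The polysorbate version will give the heavier band, yet serum-free glioma cells take it up no better than naked siRNA. Your rule would advance a formulation that fails in culture. Whether that block persists in serum is unresolved, but a gel gives you no reason to think that it lifts.

Direct coating does raise nylon-3 uptake in culture, by something like 70%. However, it does not improve brain delivery in mice one hour after intravenous injection.

I would screen this way before ordering animals.

1. Leave out the surfactant. Mix nylon-3 with siRNA at N/P 5, meaning five protonatable amines for each phosphate, in 10 mM HEPES at pH 7.2. Let it stand for half an hour.
2. Split the batch, and give one part ApoE at a final 12.5 µg/mL for an hour at room temperature.
3. Put each part on cells in a 24-well plate at 50 pmol of labelled siRNA per well, alongside naked siRNA. Incubate for 24 hours in serum-free medium.
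4. Add trypan blue before flow cytometry. Otherwise, nylon-3 complexes clinging to the membrane will count as delivered material.
5. Test silencing against a scrambled sequence. Expect the uncoated carrier to remove about a third of the transcript. ApoE may add somewhat to that.

If you still want to explore a surfactant, test it on cells both with and without ApoE, including in serum. Using less or removing the excess is an experiment, since neither is a proven rescue. Discard anything that drags uptake toward naked siRNA.

For your budget, rule out the precoated version and treat uncoated nylon-3 as the benchmark. Fund direct coating in mice only as a comparison with that benchmark, and keep it only if brain delivery itself improves.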